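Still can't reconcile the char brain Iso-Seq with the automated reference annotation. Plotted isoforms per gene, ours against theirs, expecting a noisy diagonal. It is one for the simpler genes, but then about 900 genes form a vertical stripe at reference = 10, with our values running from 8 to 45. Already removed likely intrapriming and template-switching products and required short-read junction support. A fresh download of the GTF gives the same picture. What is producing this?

The likeliest cause is a cap of ten transcripts per gene in the reference annotation. Biology wouldn't pile 900 genes on one round number, and Iso-Seq artefacts would inflate your counts without fixing theirs at ten. Automated pipelines can limit the alternative models they retain, so a fresh download would look identical. Ensembl's Atlantic salmon annotation (release 112) also stops at ten, though the cause is unconfirmed.

Count distinct transcript IDs per gene directly from the raw GTF, independently of your plotting code. A spike at ten with nothing above it puts the cap in the file, and the pipeline's methods or its authors should be able to confirm the setting. A few exceptions could be curated genes. If the raw counts run smoothly past ten, look in your own code for a top-ten selection, clipped values or an ID pattern accepting only suffixes 0 to 9.

If the cap is theirs, treat and label ten as "ten or more", assess agreement only below it, and report the stripe separately. When comparing means, leave those same genes out of both sets and say that the result covers only genes below the ceiling. Don't filter your data harder to match. Values of eight or nine are unsurprising because brain won't express every isoform.

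For the genes in the stripe, compare intron chains with SQANTI3 or gffcompare, bearing in mind that some "novel" isoforms may be models the pipeline discarded. For a fuller count comparison, use another annotation of the same assembly, checking its distribution first.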